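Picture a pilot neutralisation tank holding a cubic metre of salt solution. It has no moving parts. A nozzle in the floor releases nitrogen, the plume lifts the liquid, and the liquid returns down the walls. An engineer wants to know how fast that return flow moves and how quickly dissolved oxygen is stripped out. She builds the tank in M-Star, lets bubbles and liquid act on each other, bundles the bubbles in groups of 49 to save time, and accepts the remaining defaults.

Now, how hard does each bundle push? You would think as hard as 49 bubbles. But the solver raises the count to a power, called the third-law coupling exponent, and M-Star's preset has been one half. The square root of 49 is seven. All her gas is present, yet six sevenths of its force never reaches the liquid, and nothing else stirs this tank. She should expect something like half the proper circulation.

Would the stripping rate alert her? Probably not. Bubbles in a weaker current stay submerged longer, so there is plenty of interface and kLa comes out much the same.

Her remedy is to inspect that exponent and make it one. Then 49 bubbles push like 49, and in a tank this small the velocities should return to their individually tracked values. She confirms it with an unbundled run, making three separate comparisons of time averages: velocity, gas holdup and kLa.

Remember one limit. In an industrial vessel, putting all that force into single cells can make the simulation unstable. She might have to retreat to 0.9, accept some missing force, and test against measured circulation and holdup.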